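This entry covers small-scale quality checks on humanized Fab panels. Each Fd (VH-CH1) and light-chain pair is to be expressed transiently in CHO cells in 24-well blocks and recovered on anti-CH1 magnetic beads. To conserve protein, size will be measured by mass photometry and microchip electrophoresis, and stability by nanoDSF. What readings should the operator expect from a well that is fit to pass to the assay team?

1. Expect about 50 kDa intact, chains near 25 kDa after reduction and a melting transition in the Fab range. Expect the same from a well containing Fd homodimer. Certain humanized heavy chains are secreted in this stable, disulfide-linked form even when light chain is co-transfected, and the beads capture it through CH1.

2. Use these readings to reject degraded or aggregated samples. Log the rest as Fab, Fd homodimer or a mixture, since approximate size and stability do not identify the partners.

3. Calculate Fd–light and Fd–Fd masses for every clone, allowing for tags and disulfides. Most antibodies give no appreciable dimer, but the behavior depends on sequence, so one well cannot vouch for another.

4. Submit an aliquot of each for non-reduced intact LC-MS. This is the deciding measurement, because it distinguishes the pairs by accurate mass. Omit DTT and TCEP, which would separate the chains.

5. Hold any well with an Fd–Fd peak, which demonstrates homodimer but does not measure its exact share. Release wells showing only Fd–light as Fab with no homodimer detected.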